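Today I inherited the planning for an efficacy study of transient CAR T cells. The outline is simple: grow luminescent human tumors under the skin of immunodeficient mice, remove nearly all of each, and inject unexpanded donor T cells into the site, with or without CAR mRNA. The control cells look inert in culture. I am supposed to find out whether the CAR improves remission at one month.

Unexpanded human cells are going straight onto a tiny remnant. That combination can clear roughly 80–100% of tumors without any CAR, leaving my endpoint almost no headroom.

I'll make early burden primary instead, imaging after surgery and on alternate days through day 8, then comparing changes in log signal against same-donor mock cells. Control regression usually starts about then. I'll also consider five days of expansion to reduce background cures. Support is limited, and the timing comes from expanded cells dosed twice, so I'll pilot each donor before fixing my window.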